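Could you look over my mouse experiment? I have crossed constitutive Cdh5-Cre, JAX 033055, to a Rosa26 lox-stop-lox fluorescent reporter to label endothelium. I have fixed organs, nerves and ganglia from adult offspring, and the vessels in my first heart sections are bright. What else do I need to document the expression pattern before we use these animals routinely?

Check sensory neurons first. Expect this driver to label nearly all dorsal root and nodose ganglion neurons, probably because brief embryonic promoter activity causes permanent excision. Bright heart vessels cannot establish specificity.

Stain both ganglia from several untreated adults for NeuN and CD31, then count the fraction of neurons carrying reporter. Use vessels as positive controls and reporter-negative littermates for background. Score sympathetic stellate neurons separately, expecting no label. Evidence across alleles is thin, so your own counts matter. If you need dorsal root ganglion neurons spared, consider Tie2-Cre, which also labels blood lineages.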